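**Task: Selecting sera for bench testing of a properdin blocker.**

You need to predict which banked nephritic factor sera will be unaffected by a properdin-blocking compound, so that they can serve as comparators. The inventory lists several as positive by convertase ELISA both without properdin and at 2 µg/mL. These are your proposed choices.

**Risk:** Those results do not establish properdin independence. Antibodies that stabilize convertases in serum only after properdin blockade often remain ELISA-positive at this low dose, so your compound could unmask activity in a supposed comparator. Such unmasking has not been shown in patients.

**Action:** Measure convertase stabilization with and without an established properdin inhibitor, such as Salp20, scoring each condition once its own normal control reaches background. Choose sera that are similarly active in both. Support the choice by titrating properdin in the ELISA alongside functionally typed references.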